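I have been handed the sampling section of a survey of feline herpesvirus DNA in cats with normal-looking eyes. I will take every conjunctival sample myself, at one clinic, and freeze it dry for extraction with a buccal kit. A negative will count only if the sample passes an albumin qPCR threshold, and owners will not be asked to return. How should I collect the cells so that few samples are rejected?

Differences between operators would be most people's first concern, but there is only me.

The real decision is which implement to use when I need many cells and get one attempt. It is natural to go by how scratchy it feels. That tells me something about loosening cells, and very little about whether it will lie against the surface, bring them away, or hand them over to the extraction. A deficit in any of those can outweigh better scraping.

Going by feel, I would pick a cervical brush. That would push albumin Ct values later, so more marginal samples would fail and those cats would be lost from the survey. A small swab probably conforms better to the sac, and its packed fibres may manage a tiny load better, although I can't claim that either has been demonstrated.

What I can rely on is that, in healthy cats, the gentle flocked swab brings back about five times more host DNA than the brush, a gain of some 2.5 cycles. I'll specify a small flocked swab, dry storage at −20 °C and elution into 50 µL. I'll run the first samples through that whole procedure, with duplicate albumin reactions and a standard curve, to see that they clear our threshold. In the methods I'll justify the swab by host DNA recovery alone, since better virus detection would need a comparison in infected cats.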